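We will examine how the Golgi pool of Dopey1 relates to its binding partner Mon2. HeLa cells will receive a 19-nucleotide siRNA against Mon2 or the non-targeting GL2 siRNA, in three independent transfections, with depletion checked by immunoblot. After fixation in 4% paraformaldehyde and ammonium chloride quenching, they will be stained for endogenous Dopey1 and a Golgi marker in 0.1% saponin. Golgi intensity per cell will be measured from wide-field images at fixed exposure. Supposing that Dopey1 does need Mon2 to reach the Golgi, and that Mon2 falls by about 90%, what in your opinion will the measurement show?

I start with whether the remaining tenth of Mon2 could do the whole job. That would require roughly a tenfold excess of Mon2 over what Dopey1 recruitment needs, and nothing here suggests such a reserve between binding partners. The 90% is also a population average, probably combining many strongly depleted cells with a few that escaped transfection. Timing should be comfortable, since peripheral Golgi proteins generally exchange over seconds to minutes, whereas knockdown takes two or three days.

Next I wonder about off-target silencing. A 19-nucleotide siRNA can repress other transcripts through its seed, and GL2 does not control for that sequence. Such effects are usually around twofold or less, though, compared with tenfold for Mon2 here. To reverse or hide the result, one would have to restore recruitment without a required partner, which is very unlikely. A second siRNA or a rescue would strengthen the causal claim, but I would not change my prediction.

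I also need to consider the floor of the measurement. Wide-field imaging collects cytosolic Dopey1 above and below the Golgi, together with nonspecific staining. If these contribute roughly 20% of control intensity and the specific signal drops tenfold, I would measure about 28% of control. That compresses the effect but leaves it obvious, and the Golgi marker lets me locate the region even when Dopey1 has gone.

I expect a clear fall in Golgi Dopey1 in all three transfections, to roughly 20 to 40% of the GL2 value, or lower after local background subtraction. Most cells should show faint, diffuse staining with the Golgi marker still present, while a few retain a normal pool. Probing the same blot for Dopey1 would show whether it is simply displaced or also degraded without its partner.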